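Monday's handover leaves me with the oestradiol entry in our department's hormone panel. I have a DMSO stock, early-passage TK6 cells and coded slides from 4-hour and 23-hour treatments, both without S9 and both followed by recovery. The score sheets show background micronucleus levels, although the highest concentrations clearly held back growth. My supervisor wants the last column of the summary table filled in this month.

I should expose the cells for a full 48 hours before entering any verdict. Oestradiol can induce micronuclei over two days that a single day fails to reveal, however convincing the growth inhibition. The recovery already given does not settle the matter, because the hormone was gone by then.

If I seed today at 100,000 cells/mL, I can dose on Tuesday at 10:00, wash on Thursday at 10:00 and harvest on Friday at 09:00. Cytochalasin B, at 4.5 µg/mL, goes in only after Thursday's wash. I will repeat both earlier schedules concurrently, each with its own controls.

For the longer treatments I will try 25, 35, 45, 55, 65 and 75 µM, aiming for half the control doublings at the top in unblocked sister flasks. Densities must stay under a million cells/mL.

If only Friday's slides show a significant, concentration-related rise beyond historical limits at acceptable toxicity, the entry reads "positive after 48 hours". That duration is not an established optimum, and I want two independent repeats.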